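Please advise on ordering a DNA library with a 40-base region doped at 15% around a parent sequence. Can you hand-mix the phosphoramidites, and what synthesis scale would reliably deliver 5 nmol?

Hand-mixing is the right method for this library, and I'd order it at the 1 µmol scale with PAGE purification. With primer sites, the oligo will be about 80 bases long, and that scale should comfortably deliver 5 nmol. A 200 nmol synthesis may suffice if desalted, but is marginal after gel purification. Have hand-mixing and a 5 nmol minimum final yield confirmed in the quote, since scale describes only the starting material.

Specify four mixes, each with 85% of the parent base and 5% of each other base, and mark the doped positions and fixed flanks explicitly. Ask that the mixes be adjusted for the amidites' different coupling rates. Machine mixing is cheaper and adequate for fully random regions, but less accurate at these uneven ratios.

At 15%, you will average six mutations per molecule, and about 0.15% of the pool will be unchanged parent. That suits mapping important positions and finding improved variants. If you mainly want single and double mutants, use about 5%, whereas 20 to 30% explores more distant sequences.

Five nanomoles is about three quadrillion molecules, but synthesis damage leaves only a fraction copyable, so measure that by primer extension. Sequence the starting pool to confirm the doping, and use new primer sites if the parent is already in your lab, to keep it from contaminating the selection.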